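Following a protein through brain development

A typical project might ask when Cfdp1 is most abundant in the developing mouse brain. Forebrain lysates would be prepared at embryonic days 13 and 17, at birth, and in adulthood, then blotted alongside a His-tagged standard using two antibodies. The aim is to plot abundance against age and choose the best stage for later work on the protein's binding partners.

Base the developmental curve on a band that weakens after verified knockdown with antibodies against unrelated regions. Agreement near the standard is insufficient, because two antibodies can share a 50 kDa signal that is probably not Cfdp1. The endogenous protein is placed around 45 kDa, on evidence limited to unquantified blots and one knockdown line. Following the wrong band could send all the later work to the wrong age.

Prepare control and knockdown lysates from mouse cells, and confirm that the Cfdp1 transcript is reduced. Load them equally beside the brain samples, with untagged recombinant protein as a position reference. Check that total protein staining is even, probe with antibodies against both ends of the protein, and assess strong and faint bands individually.

Is this certain to identify the protein? No. A knockdown can alter other gene products, which is why the antibodies must target unrelated regions, and it may produce no clear fall in any band. If nothing falls, leave the identity open and postpone the curve. If the same band falls with every antibody, normalize it to total protein at each age and choose the stage from those values.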